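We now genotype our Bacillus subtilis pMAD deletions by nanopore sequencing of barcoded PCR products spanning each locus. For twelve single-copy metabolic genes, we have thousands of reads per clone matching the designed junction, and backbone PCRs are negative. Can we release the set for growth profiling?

First run a PCR with both primers inside each deleted sequence, avoiding regions shared with paralogs. Clones can acquire the target elsewhere during construction, and amplicon reads, however deep, cover only the native locus. An expressed copy could hide a growth defect.

Release a clone when its internal reaction is blank, the parent amplifies, the no-template control is clean, and its DNA yields an unrelated product. Restreak positives, retest fresh DNA and discard those still positive. Such copies are sparsely documented, with no known frequency, but checking is cheap.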